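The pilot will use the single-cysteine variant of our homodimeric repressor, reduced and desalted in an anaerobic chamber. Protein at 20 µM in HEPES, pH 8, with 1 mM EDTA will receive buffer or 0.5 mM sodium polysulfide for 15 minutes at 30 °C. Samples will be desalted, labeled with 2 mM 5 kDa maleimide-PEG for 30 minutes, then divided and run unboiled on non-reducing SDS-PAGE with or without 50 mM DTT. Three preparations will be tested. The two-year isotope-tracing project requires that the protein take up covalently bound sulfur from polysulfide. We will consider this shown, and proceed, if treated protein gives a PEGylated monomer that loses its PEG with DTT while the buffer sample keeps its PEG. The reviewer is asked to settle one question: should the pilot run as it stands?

The criterion rests on a sound chemical distinction. An unmodified cysteine reacts with maleimide to give a thioether that survives DTT. A cysteine carrying extra sulfur attaches the PEG through a sulfur-sulfur bond, which DTT cleaves. What matters is whether anything else could give the same pattern.

Polysulfide is an oxidant as well as a sulfur donor, and could join the two subunits through a disulfide. That product has no free cysteine and would run as a dimer without DTT, so it would not meet the criterion. An intramolecular disulfide is impossible with one cysteine. Carried-over sulfide could convert some maleimide-PEG into a thiol capable of attacking a disulfide dimer, but desalting removes most of it, and 2 mM maleimide would rapidly cap such a thiol. Even the original 0.5 mM polysulfide is well below the label concentration, so the residue is unlikely to exhaust the reagent.

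At pH 8, maleimide can label some lysines, but those adducts survive DTT and cannot mimic PEG loss. DTT could in principle promote loss of an ordinary maleimide adduct by trapping label released through reversal of the addition. That is slow in unboiled samples and would also appear in the buffer control. Oxidation to a sulfenic acid is implausible as a major route with anaerobically prepared protein and EDTA suppressing metal-catalyzed chemistry. EDTA might strip a bound metal and expose the cysteine, but it is present in both arms, and neither it nor HEPES donates sulfur. PEG distorts gel mobility, but the buffer sample shows where the PEGylated monomer runs.

Some sulfur uptake could be missed, through persulfide decay or formation of a trisulfide-linked dimer. That limits what a negative result would mean without weakening a positive one. The project requires only that covalent uptake occur, so the gel's inability to count sulfur atoms is also no obstacle.

The pilot should run as it stands. Confidence is high that the specified pattern across three preparations would demonstrate covalent sulfur uptake and justify proceeding.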